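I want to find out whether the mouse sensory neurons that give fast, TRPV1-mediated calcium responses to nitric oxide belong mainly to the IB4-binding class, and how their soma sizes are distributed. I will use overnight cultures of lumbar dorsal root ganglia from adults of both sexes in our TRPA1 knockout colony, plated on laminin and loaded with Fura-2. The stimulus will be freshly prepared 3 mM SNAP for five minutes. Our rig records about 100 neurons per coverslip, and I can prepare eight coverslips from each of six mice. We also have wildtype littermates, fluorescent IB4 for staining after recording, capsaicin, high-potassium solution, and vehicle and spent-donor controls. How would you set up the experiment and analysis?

Your knockout removes the other obvious fast route for nitric oxide, but it does not make every remaining response TRPV1-mediated. Five minutes of 3 mM SNAP could also release stored calcium or affect other channels, and capsaicin sensitivity shows only that TRPV1 is present. Staining with IB4 afterward avoids disturbing the responses, and overnight culture should largely preserve binding and soma size.

There is also an optical risk that your controls would miss. Intact SNAP absorbs near 340 nm, whereas vehicle and spent donor largely do not. It can therefore attenuate one Fura-2 excitation wavelength, while the same light accelerates nitric oxide release. Attenuation should be small on an inverted microscope but could hide responses under a dipping objective. Photolysis could occur with either, making dose and latency depend on illumination. I cannot predict its size on your rig.

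Cell numbers are less worrying. About 4,800 neurons would yield 240 responders even at a 5% response rate, although six mice remain your replicates and will say little about sex differences. Wildtype littermates would reintroduce TRPA1, so they are unnecessary here.

Record baseline, a control solution, SNAP, washout, capsaicin and high potassium, then stain with IB4, alternating vehicle and spent donor between coverslips. On the first coverslips, inspect the raw 340 and 380 nm traces for a field-wide step as SNAP arrives, correct for it if present, and then fix illumination, bath depth and donor age. Give two coverslips per mouse a selective TRPV1 antagonist to confirm that fast responses disappear. Define those responses beforehand, for example as rises exceeding control fluctuations within one minute in viable, capsaicin-sensitive neurons. For each mouse, report the IB4-positive fraction and baseline soma diameters of responders beside those of all capsaicin-sensitive neurons. You can say "mainly IB4-binding" if the confidence interval across mice lies above half.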